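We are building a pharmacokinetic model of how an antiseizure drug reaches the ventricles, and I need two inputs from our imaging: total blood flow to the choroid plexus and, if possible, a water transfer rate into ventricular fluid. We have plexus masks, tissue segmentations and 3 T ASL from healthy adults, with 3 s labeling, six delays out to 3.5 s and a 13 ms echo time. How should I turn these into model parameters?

Your scans can supply the flow, provided you model cerebrospinal fluid (CSF) when separating tissue signals. Label accumulates in the fluid around the plexus, and standard gray/white correction counts it as tissue. That adds roughly 30%, and nearer 40% at long timings like yours, which would carry into predicted drug delivery.

Register the three tissue fractions to the ASL images, making sure the plexus counts as gray matter. Fit a Buxton model with an arterial component and subtract that component. For every delay, use least squares in sliding 5×5 windows to express the difference signal as a·(gray fraction) + b·(white fraction) + c·(CSF fraction). Fit the kinetic model to a over the plexus and bordering fluid. Multiply perfusion per gram by plexus mass to get total flow.

Do not derive a transfer rate from c, because residual arterial signal contaminates it. You would need new scans with echo times around 1.3–1.8 s.

These percentages are provisional, and accuracy has been tested only in simulation. Run your drug model with the two-tissue flow too, as a sensitivity check.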